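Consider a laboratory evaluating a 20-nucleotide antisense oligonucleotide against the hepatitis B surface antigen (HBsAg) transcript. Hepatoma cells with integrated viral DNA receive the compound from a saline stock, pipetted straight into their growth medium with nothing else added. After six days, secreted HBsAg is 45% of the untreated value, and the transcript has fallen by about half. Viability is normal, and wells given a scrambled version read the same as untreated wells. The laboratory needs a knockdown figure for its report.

The ordinary calculation applies. Subtract the assay blank, divide the treated signal by the untreated signal, and take the result from one. Here, 1 − 0.45 gives 55% knockdown, which should be reported with its variation across independent experiments.

Untreated cells are a fair reference whenever the delivery procedure leaves the readout alone. One exception arises when short, unmodified DNA is complexed with branched polyethylenimine (PEI). Such complexes can roughly halve secreted HBsAg without targeting it or harming the cells, even though neither ingredient is active separately. Knockdown must then be calculated against a non-targeting complex of matching length and composition.

In this example, however, the cells took up the oligonucleotide directly from the medium. There was no PEI, so no such complex could form. The scrambled wells confirm that the baseline has stayed put, and the loss of transcript agrees with the loss of protein, as expected when an antisense compound causes RNA degradation. The laboratory can report 55% without a carrier correction or a comparison of transfection reagents.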